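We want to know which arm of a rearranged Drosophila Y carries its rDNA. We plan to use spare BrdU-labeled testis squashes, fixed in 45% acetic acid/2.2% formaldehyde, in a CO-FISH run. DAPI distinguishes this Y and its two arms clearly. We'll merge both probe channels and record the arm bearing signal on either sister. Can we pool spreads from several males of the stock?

The obvious worry is confusion with the X's rDNA, but DAPI identifies your Y. Less obviously, you have a harsh treatment ahead of a selective one, and such treatments can generate extra material that passes for the intended product. In CO-FISH, 45% acetic acid can give signal independent of BrdU, probably by breaking DNA so that exonuclease III attacks either strand. That puts signal on the wrong sister, which spoils exchange scoring.

It may well happen on your slides. However, it only misleads someone asking which strand or sister is lit. Any rDNA uncovered this way still lies at the rDNA locus, and both sisters carry that locus on the same arm.

Use the slides as fixed. Score well-spread Y chromosomes, tally the arm for each male, and pool the counts when the males agree.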